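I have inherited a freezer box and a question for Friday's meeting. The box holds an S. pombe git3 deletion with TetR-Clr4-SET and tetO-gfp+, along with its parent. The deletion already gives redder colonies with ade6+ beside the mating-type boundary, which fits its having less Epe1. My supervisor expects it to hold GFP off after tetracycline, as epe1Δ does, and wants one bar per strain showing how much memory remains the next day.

Before adding any tetracycline, I need to overlay both strains' GFP distributions with unsilenced and GFP-negative controls. Those red colonies show spreading, but git3Δ, like low glucose, can weaken initial silencing at tetO. That rests on little evidence, so I'll measure it myself. If the mutant starts brighter, tomorrow's bar would mix poor silencing with poor inheritance, and dividing by today's dark fraction wouldn't equalize the chromatin. My slide would then say "initial silencing defect, inheritance unresolved." Only with matching baselines will I plot final over initial off fraction, against doublings and hours.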